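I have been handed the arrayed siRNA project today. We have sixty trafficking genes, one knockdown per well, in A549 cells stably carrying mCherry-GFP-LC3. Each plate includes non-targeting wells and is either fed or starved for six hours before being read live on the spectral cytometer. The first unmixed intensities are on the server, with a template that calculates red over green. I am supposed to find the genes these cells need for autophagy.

What would a real hit look like? It would preserve GFP during starvation, but it would also spare mCherry from digestion. If starvation normally removes similar fractions of both by six hours, my hit would be brighter in both colours and the template would barely register it. Spectral unmixing cannot fix that, so I need two scores.

I also need matching plates of cells expressing mCherry-GFP without LC3, because a knockdown might change brightness for unrelated reasons.

For each colour in each line, I will take F = knockdown median / same-plate non-targeting median, keeping fed and starved plates separate. Then R = F(LC3)/F(no LC3). Autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry). Losing a gene needed for delivery should push both negative. I will set cutoffs from non-targeting variation over three independent runs and confirm candidates by LC3 blots with and without bafilomycin.

I should not assume our cells lose red this early, since other labs' results vary. My first job is a starvation time course, checking that bafilomycin largely prevents any losses.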